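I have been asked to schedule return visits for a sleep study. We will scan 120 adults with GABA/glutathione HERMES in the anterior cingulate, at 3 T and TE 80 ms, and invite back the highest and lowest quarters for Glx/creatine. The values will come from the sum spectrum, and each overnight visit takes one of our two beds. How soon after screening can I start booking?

Everything I book rests on putting individuals in order by a faint signal with close neighbours. When measurement error is large beside the real differences, the extremes of a list fill partly with people who were mismeasured. Overlap may add to that error, although this explanation is untested.

Here the list is sum-spectrum Glx. I could spend sixty nights on groups that differ less than I think, or partly in linewidth, and then wrongly conclude that Glx has nothing to do with sleep.

The sum uses every transient without subtraction, yet in adults its coefficient of variation can exceed that of the GABA difference spectrum, roughly 19–25% against 10–17%. Switching would not rescue me, because neither reliably orders people as short-TE PRESS does. Multiplying by a correction factor would invite exactly the same people.

I will request short-TE PRESS in the same voxel and book from that ranking once screening ends. Since other labs report mixed results, I will also check each measure's variation and correlation with linewidth, and require a consistency intraclass correlation with PRESS above about 0.75 before accepting any substitute.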